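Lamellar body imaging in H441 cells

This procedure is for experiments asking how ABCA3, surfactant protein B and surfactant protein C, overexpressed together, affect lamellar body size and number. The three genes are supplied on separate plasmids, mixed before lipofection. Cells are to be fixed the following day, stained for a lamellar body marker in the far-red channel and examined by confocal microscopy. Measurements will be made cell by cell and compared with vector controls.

1. Give each plasmid its own reporter, such as eCFP, eGFP and mCherry, expressed separately from the surfactant pathway protein. A glowing cell cannot simply be counted as having all three. In A549 cells under a standard Lipofectamine 2000 protocol, only about half of expressing cells show the complete trio at one day. H441 cells may behave differently, so their share must be measured.

2. Transfect 2 µg of total DNA per million cells, divided among the plasmids. Do not triple the DNA and lipid in pursuit of complete cells, as in A549 this consumes reagent without improving their share.

3. Prepare a coverslip for each plasmid alone, plus an untransfected one with the far-red stain. These provide the spectra for unmixing, which keeps one signal from being mistaken for another.

4. Prepare three more coverslips, leaving a different plasmid out of each. Set each reporter's threshold on the coverslip that lacks it. This captures the background in the presence of the other colors. Do not demand the brightness of a single-plasmid sample, since reporters in a mixture may be only about half as bright.

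5. Run a pilot with the intended fixation and imaging settings. Choose the marker you would prefer to use alone, and divide the number of cells showing all three reporters by the number showing that marker. This is the step that decides whether one color can stand for the set, so agree on an acceptable fraction beforehand.

6. Size the experiment from the pilot. If, for example, half of the marked cells qualify, you must image about 200 to obtain 100 complete cells. Use vector controls carrying the same reporters so that selection is comparable.

7. Select cells before viewing the far-red channel, to keep organelle appearance from influencing the choice. If the pilot met your requirement, select on the single marker. If it fell short, measure lamellar bodies only in cells above all three thresholds.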